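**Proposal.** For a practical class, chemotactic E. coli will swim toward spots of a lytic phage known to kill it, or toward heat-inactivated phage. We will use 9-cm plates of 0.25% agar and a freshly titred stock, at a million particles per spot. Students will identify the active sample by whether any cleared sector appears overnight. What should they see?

**Review.** Too little phage would be the usual worry, but a million freshly titred particles is ample.

A small dish does show only the opening of a process that later redirects itself. Killing spares attractant, which can draw the flanking bacteria inward until a widening sector shrinks to a thin trail. That misleads anyone who uses the early edges to forecast distant clearing.

Your students, however, are asking only whether killing occurs. Fronts that would reunite beyond the dish cannot change which sample contained active phage. They should see a cleared wedge extending from the active spot and uninterrupted migration through the inactivated one. Use the standard plates and score them the next morning as planned.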